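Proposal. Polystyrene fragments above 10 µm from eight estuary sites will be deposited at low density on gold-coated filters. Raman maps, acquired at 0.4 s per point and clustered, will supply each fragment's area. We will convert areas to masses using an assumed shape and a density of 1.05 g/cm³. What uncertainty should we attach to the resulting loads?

Review. These masses inherit outlines drawn wherever a brief signal is recognisable. Such outlines retreat when the signal falls off towards the border, and calculations built on them carry a one-sided error that symmetric error bars conceal.

Lost rims and missed fragments would lower your loads, and inferring thickness from width would compound the shortfall. Area could be around threefold low, but the evidence is slight and other labs' results are mixed, so don't use that as a correction.

Base the conversion on optical sizes. Validate locally thresholded darkfield images against hand marking, and confirm each fragment with a central spectrum of about 20 s. Estimate uncertainty from that validation, replicate filters and the shape assumption. If you keep any maps, label them probable underestimates, and check their recovery by dividing mapped area by confirmed optical area.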